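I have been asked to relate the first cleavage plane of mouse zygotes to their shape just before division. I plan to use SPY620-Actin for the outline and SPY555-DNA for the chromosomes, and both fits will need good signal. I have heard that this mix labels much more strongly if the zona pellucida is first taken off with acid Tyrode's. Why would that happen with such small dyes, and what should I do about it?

The gain is reported, but its cause is unsettled. Losing the zona might matter, or the acid might alter dye uptake or export. I can decide without knowing. Since staining intact could cost me signal, I will strip about ten zygotes briefly, rinse them promptly in KSOM, and stain them beside intact siblings. I will compare each channel at matched stages and identical, unsaturated settings, then follow cleavage. If stripped zygotes are clearly brighter and divide equally well, I will fit shapes on those, choosing exposures on them because intact settings could saturate.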